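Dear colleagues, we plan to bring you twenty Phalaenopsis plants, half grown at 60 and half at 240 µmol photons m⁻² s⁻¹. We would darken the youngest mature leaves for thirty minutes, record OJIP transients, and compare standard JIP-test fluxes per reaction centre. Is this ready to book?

Your analysis presets something that the treatment could change, and a wrong preset distorts whatever is estimated. Brain scans forced into too few networks probably acquire false connections that way.

The JIP-test presets independent photosystems. Excitation sharing probably flattens the early rise, lowering calculated fluxes, and limited orchid evidence suggests more sharing in shade. Your dim group could rank lower when it is really equal or higher.

Please book, but request readings at 50, 100 and 300 µs, 2 ms (FJ) and the maximum (Fm). Each trace's curvature is C = (WE−W)/[VJ×W×(1−WE)], where W = (F100−F50)/(FJ−F50), WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5) and VJ = (FJ−F50)/(Fm−F50). Multiply its fluxes by 1 + C, then test the light effect with and without that correction.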